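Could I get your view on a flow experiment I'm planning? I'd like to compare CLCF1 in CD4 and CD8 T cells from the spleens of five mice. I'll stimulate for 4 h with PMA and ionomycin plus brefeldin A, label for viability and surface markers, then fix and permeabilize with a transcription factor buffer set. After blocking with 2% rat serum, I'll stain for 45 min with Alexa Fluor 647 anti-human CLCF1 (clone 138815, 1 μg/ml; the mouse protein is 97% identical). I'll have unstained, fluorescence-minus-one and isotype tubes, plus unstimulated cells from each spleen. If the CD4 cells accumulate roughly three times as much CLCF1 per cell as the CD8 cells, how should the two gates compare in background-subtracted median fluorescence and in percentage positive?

I'm imagining that the control tubes all look clean and the comparison is still wrong. None of them proves that the antibody sees mouse CLCF1, so I start there. A monoclonal can be defeated by one substitution, but 97% identity leaves only about six or seven differences in the whole protein, and most epitopes would miss them. Failure is possible but fairly unlikely, and it would erase specific signal in both gates, which is hard to mistake for a threefold difference. If both came out blank, I would stain cells transfected with mouse CLCF1 before concluding that it was absent.

Next I wonder about background, since an isotype only approximates this clone's nonspecific binding. If the CD8 signal barely cleared it, a small subtraction error would distort the ratio considerably. With well-separated signals the error would be minor, and CD4 and CD8 cells are similar in size and stained in the same tube. I would subtract each gate's own stimulated background and keep the unstimulated cells as a biological comparison, because they may already contain CLCF1.

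Then I consider what the two numbers measure. Fluorescence on a linear scale should be roughly proportional to retained antigen, whereas percentage positive only counts cells crossing a threshold. The median also follows the average only if most cells express the protein. If a small minority made it all, both medians could sit near background, which the histograms would reveal, and I would then use the mean.

So, for a threefold per-cell difference across the population, I expect the CD4 gate to have roughly three times the background-subtracted median of the CD8 gate. Its percentage positive should be higher too, but by no fixed factor: the gap could be large if CD8 cells straddle the threshold, or nearly vanish if both populations clear it. I would run it as planned.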